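Molecules often owe part of their binding to their neighbours, which add contacts or hold them in a useful shape. Tested without those neighbours, they can seem inert.

This may explain why some plasma antibodies that neutralise HIV through a sugar site are poorly captured by a single envelope subunit. They possibly favour the complete three-part envelope, although the subunit's sugars may also differ. Either way, relying on capture undercounts them.

Similarly, in one variant of alpha-1-antitrypsin, a fucose near the base of a sugar chain promotes complex formation with elastase. Clip off the chain's terminal sialic acids to simplify analysis, and the benefit disappears while the fucose stays, probably because it works by positioning those ends. Each simplification keeps the feature of interest and loses its effect.

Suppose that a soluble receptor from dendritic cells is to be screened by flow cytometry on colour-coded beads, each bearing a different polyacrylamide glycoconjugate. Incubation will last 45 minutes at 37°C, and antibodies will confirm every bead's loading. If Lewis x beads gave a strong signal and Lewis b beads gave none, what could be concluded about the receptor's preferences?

The polymer-coated bead, like the subunit and the clipped chain, preserves a structure while changing its setting. The Lewis x signal would support binding, subject to a competition control. The blank would show only that this form of Lewis b fails, and calling the sugar a non-ligand could make the receptor seem too selective.

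On plates, a glycan can bind on one carrier and not on another, possibly for reasons of access. That evidence is narrow, and for beads it is a suspicion to be checked. Antibody staining cannot settle it, since the receptor may need a different approach to the sugar. Prepare beads with both polyacrylamide and human serum albumin conjugates of each glycan, plus each carrier alone, and titrate the receptor at 4°C and 37°C. Test glycosyltransferase-transfected cells against empty-vector controls as well. Report no detectable binding only if both carriers fail at both temperatures, the controls work, and the cells agree.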